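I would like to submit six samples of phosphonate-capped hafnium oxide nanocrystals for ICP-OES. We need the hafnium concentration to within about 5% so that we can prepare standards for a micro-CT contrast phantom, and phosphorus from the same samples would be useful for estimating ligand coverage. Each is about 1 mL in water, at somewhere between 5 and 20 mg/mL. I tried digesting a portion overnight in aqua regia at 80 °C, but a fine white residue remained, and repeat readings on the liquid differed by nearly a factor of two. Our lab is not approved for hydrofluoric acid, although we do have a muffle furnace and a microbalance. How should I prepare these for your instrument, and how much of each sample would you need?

Please send them undigested, as 0.3 mL of each in a sealed plastic tube, which allows duplicates. Include the ligand identity, any buffer or salts, and a blank of the medium. The residue is almost certainly undissolved hafnia, which resists aqua regia and explains your scattered readings.

The best preparation is closed-vessel microwave digestion in nitric acid with a little HF, typically around 200 °C, so flag this on the submission for an HF-approved lab to handle. Fluoride keeps hafnium dissolved alongside phosphate, and both elements can be measured in one solution. Dialyze away free ligand and any phosphate buffer first, or coverage will read high, and make your standards from that same stock.

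If HF digestion is unavailable, dry 0.1 mL in platinum, ash gently, fuse with about 0.2 g of lithium metaborate at 1000 °C, and dissolve in 10% nitric acid. This needs matrix-matched standards and a recovery check, since hafnium phosphate can precipitate.

Meanwhile, your furnace can provide a cross-check on salt-free samples. Dry 0.3 mL in a prefired crucible, calcine at 800 °C to constant mass, and multiply by 0.848 for hafnium. Phosphorus stays in the ash, so this reads several percent high or more until you subtract it as phosphorus pentoxide using the ICP result.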